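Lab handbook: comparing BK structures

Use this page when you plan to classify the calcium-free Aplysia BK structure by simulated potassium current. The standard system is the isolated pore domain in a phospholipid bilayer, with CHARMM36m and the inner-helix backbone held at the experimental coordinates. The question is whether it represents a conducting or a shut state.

The held inner helices are the critical detail, because they make this pore conduct as though open.

1. End backbone restraints at 50 ns, once water and lipids have settled.
2. Allow 200 ns without restraints or voltage, so the cavity can tighten and partly dry.
3. Measure current under voltage with the backbone free, since holding it inflates the result about tenfold.
4. Process a known open structure identically, because its continued conduction provides the benchmark.
5. Classify from that comparison, and never write "open" on restrained evidence alone.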